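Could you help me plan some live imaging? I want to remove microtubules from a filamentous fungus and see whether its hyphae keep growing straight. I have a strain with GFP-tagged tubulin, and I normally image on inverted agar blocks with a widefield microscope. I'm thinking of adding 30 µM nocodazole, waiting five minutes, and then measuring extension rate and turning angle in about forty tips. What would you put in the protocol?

Spend your first session finding out what dose removes the microtubules in your mount. Otherwise, normal growth could just mean that they are still there. In *Podospora anserina* on such blocks, bundles withstand as much as 175 µM, and at 350 µM they quickly go, leaving little behind. The difference hasn't been put into numbers, and 350 µM is a working dose, not a measured minimum. Results also differ from lab to lab, and other fungi may not need as much.

The cause could lie in the cells, or the agar might be diluting or delaying the drug. Watching tubulin in your actual mount will expose an inadequate dose either way.

1. Prepare 30 mM nocodazole in DMSO. At 350 µM, this contributes about 1.2% solvent. Inspect the diluted drug for precipitate, as it isn't certain to stay dissolved at that strength.
2. Give controls the same DMSO as the treated samples, and make sure they keep their bundles and grow normally.
3. Try roughly 30, 100, 175 and 350 µM on blocks like those you will use for the measurements.
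4. Take images straight away and again 15 to 30 minutes later, including both surface hyphae and deeper ones. You are looking for a diffuse glow in place of the bundles seen in controls.
5. During the growth experiment, check every treated hypha before measuring it, since penetration may vary with depth. Include only those without bundles, and keep a tally of the rest.

If 30 µM clears the bundles, stay with it. If deeper hyphae lag or clearing is slow, cut thinner blocks or wait longer. If nothing below 350 µM works, its toxicity is an open question, so use that dose and add a washout control to see whether the hyphae recover.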